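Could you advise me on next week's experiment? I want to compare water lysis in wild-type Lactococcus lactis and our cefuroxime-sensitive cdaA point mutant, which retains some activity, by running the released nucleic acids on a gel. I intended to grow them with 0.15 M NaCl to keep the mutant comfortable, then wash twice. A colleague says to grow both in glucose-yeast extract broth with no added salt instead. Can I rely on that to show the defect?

Yes. Mutants of this kind lyse more in water than the wild type after growth in unsalted glucose-yeast extract broth, so expect visibly stronger DNA and RNA bands from yours. Growth with 0.15 M NaCl reduces that lysis, and your two washes won't undo the protection, so you could miss the defect.

Harvest at an OD600 around 0.5, wash in buffer and then diluted buffer, resuspend in pure water, and spin within a minute. Keep one salted culture as a rescue control, and grow both strains unsalted for the comparison itself.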